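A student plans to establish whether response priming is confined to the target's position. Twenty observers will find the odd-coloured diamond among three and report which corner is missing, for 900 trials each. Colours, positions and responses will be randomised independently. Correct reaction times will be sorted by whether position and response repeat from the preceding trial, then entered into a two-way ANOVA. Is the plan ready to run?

Compare the reach of the claim with that of the measurement. The claim covers a lingering effect throughout its life, while the measurement samples it at one age. A boundary observed at that age need not hold later, however precisely it is located.

The age sampled here is one trial. In sparse pop-out displays, repeating the last response can save tens of milliseconds at the same position and almost nothing elsewhere, even though older responses do help elsewhere. This pattern has limited support and no settled explanation, but if it occurs, the ANOVA will overstate specificity.

The task can stand, but the analysis must test specificity across several lags. Before removing errors, code response, colour and position history for lags one to eight, and fit them in one mixed regression. Estimate the different-position benefit at lag one and over a prespecified older window, and test their difference. Then compare a model in which priming declines with distance against both complete transfer and strict specificity. Reserve the word "confined" for the case where both estimates exclude a meaningful benefit.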